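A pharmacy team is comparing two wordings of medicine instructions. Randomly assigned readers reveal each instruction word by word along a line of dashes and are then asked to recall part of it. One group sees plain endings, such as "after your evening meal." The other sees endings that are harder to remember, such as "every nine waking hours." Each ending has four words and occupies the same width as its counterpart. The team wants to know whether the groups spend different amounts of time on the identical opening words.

The natural first step is to compare log times on the openings, and here that is correct.

Treat each time as a reader's baseline multiplied by a wording factor and a sentence-length factor. Had one group's endings added several words, its length factor could be near 0.75, speeding even the openings. These endings match in word count and width, so that factor cancels in the ratio between groups, leaving wording.

Fit log(RT) ~ wording + (1 | participant) + (1 | item), with supported slopes, coding plain as 0 and harder as 1. Exponentiating the wording coefficient gives the ratio.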